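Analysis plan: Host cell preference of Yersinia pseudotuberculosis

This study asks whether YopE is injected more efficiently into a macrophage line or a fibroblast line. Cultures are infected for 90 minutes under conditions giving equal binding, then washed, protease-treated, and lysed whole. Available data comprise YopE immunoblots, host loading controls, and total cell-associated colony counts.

The conventional analysis would compare YopE per cell-associated CFU. We will not rely on it, because CFU combines attached and engulfed bacteria. Uptake can differ severalfold at equal binding, and engulfed bacteria contribute protease-protected YopE.

Parallel slides will match medium, dose, and duration, with an additional sample before rounding. External bacteria will be immunolabeled first. After fixation and permeabilization, all bacteria will receive a second color, alongside YopE and actin stains. We will count singly labeled (internal) and doubly labeled (external) bacteria in approximately 150 cells per condition across independent experiments.

The primary analysis will compare macrophage-to-fibroblast ratios for YopE and both counts. Because Yops inhibit uptake, every strain and treatment will be counted separately. We will plot YopE against uptake, check whether equal uptake gives equal bands, and assess host Rho GTPase inactivation.

Signal tracking internal counts will be reported as cell-associated YopE accompanying internalization, without excluding injection differences. Similar or negligible uptake will permit an injection interpretation. The rationale rests on limited, correlative Pseudomonas evidence, so no correction factor will be applied.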